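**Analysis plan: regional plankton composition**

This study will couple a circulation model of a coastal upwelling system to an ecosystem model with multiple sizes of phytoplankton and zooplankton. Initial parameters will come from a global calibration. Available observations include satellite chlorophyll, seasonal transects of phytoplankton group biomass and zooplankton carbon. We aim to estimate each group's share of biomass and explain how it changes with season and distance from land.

We will settle the size dependence of the grazing refuge first. An identical low-prey refuge for all grazers can yield acceptable chlorophyll while making cyanobacteria dominant and diatoms rarest, even nearshore. The likely cause is excessive protection of cells that already compete best for nutrients.

Each grazer of volume V (µm³) will therefore receive a threshold T = a·V^0.27 (mmol C/m³), initially with a = 0.012. Its food supply, F, will be total prey biomass weighted by size preference. With X = max(F − T, 0), specific ingestion will equal gmax·X/(X + k)·(1 − exp(−ΛX)), apportioned among its prey. Here gmax is the maximum rate, k is the half-saturation constant and Λ = 1 m³/mmol C.

Two otherwise identical runs will use a = 0.025, which favors larger plankton, and a single common threshold as a control. Selection will rest on cross-shore group biomass, seasonal succession and the zooplankton-to-phytoplankton carbon ratio. Chlorophyll agreement will not count as validation of composition.

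Because support for the scaling is geographically narrow and lacks experimental confirmation, we will report all three runs, including any loss of grazer types or the largest diatoms.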